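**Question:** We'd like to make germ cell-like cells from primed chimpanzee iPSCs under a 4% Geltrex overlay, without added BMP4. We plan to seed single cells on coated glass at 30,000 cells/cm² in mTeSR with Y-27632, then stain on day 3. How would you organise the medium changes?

**Best answer:** Your plan leaves open the gap between plating the cells and giving them their cue. Such gaps usually get set by convenience, but cells that commit early may respond quite differently a day later.

Your cue is the overlay. Human cells overlaid about 2 hours after seeding make germ cell-like cells alongside amnion-like cells. Overlaid at 24 hours, they make epiblast-like or amniotic cysts without them. Nobody knows why, so I can only suspect the same in chimpanzee, but an overnight wait could leave you blaming the species for a scheduling problem.

Start by overlaying at 2 hours with 4% Geltrex, mixed cold into mTeSR. Include 10 µM Y-27632, since the cells are still newly plated. At 24 hours after seeding, switch to overlay without the inhibitor, and renew it daily. In that first run, also start some wells' overlays at 12 and 24 hours, and choose your schedule by the fraction of all cells positive for TFAP2C, SOX17 and NANOG on day 3.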